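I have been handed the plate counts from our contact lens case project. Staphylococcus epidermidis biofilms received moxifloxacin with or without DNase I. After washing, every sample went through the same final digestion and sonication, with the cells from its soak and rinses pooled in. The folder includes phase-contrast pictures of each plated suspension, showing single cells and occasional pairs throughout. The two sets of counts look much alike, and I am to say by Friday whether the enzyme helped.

The plated suspensions are equally well dispersed in both arms, which settles my main worry. When staphylococcal clumps survive processing, an enzyme can split them, yielding more colonies per living cell and concealing extra killing. I would then need an enzyme-only control and matched dispersion before interpreting a tie. Here, the pictures show that a colony means the same thing in either arm. I will compare mean log10 counts as usual and give the confidence interval. If it spans zero, I will report no detectable extra killing.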